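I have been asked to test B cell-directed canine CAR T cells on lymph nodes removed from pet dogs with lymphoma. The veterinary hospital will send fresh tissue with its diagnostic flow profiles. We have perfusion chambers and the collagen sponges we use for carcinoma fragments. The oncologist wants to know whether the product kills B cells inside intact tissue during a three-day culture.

My first need is to keep the targets in the node. Lymphocytes are loosely held, and between sponges they drift into the medium while viability drops. I will therefore set four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, with no sponges. Each chamber gets 10 mL of medium, with 3 mL pumped back and forth at 1 mL/min.

Would I be walling out the therapy? Pore size says so, but CAR T cells do reach embedded human nodes and deplete B cells in about two days. The gel stays on. I will add CFSE-labeled cells at 24 hours, one per tissue B cell, and harvest at 72 hours.

Two cubes will go to flow cytometry, with killing judged against matched tissue given untransduced cells. I will section the others to confirm entry, expecting only scattered labeled cells.

The support is thin and comes from human tissue, so I will first try both mounts on dog nodes, comparing viability with fresh pieces and calculating retention as tissue cells / (tissue cells + medium cells).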